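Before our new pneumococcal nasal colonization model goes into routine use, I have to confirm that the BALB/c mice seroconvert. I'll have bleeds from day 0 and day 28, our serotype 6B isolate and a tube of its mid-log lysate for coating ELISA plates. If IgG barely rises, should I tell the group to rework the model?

That would be too hasty. Mid-log broth lysate generally gives weak readings with sera from colonized mice, whereas equal protein from a good biofilm former's biofilm gives stronger ones. I could end up blaming the model for the coating's shortcomings.

I'll prepare matching detergent lysates from broth and 24-hour biofilms, adding TIGR4 if our 6B leaves little crystal violet staining. Each gets its own wells at 2 µg/mL, with both bleeds tested at 1:1,000. My verdict on seroconversion will rest on the rise over day 0, shown for each coating.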